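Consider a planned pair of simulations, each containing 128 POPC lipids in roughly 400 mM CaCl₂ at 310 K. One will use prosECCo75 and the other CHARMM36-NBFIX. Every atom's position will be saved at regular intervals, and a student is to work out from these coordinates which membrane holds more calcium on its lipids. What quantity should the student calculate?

The usual first move is to compare calcium density along the membrane normal. That curve comes from sorting ions into slices:

ρ(z) = ⟨n(z)⟩/(A Δz),

where n is the number in a slice, A is the box area and Δz is the slice thickness. Only an ion's height enters, so the curve does not record whether it touches a lipid. On POPC, these two models produce similar curves even though NBFIX binds far fewer ions.

Binding requires a distance to the lipid itself. For ion i, let dᵢ be the distance to its nearest phosphate or carbonyl oxygen. Direct neighbors form the first peak of the calcium–oxygen radial distribution function, which ends at 0.325 nm. Set bᵢ = 1 inside that distance and bᵢ = 0 outside. The number bound per lipid is then

B = ⟨Σᵢ bᵢ⟩/128.

Average over a period containing repeated arrivals and departures. Plot B against the concentration measured far from the bilayer, adding salt levels until the models' ranges overlap. Rank the membranes by B at a common bulk concentration.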